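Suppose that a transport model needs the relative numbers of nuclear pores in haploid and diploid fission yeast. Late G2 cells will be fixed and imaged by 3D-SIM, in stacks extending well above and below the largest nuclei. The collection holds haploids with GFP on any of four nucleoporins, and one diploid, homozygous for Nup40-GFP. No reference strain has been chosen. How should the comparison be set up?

The obvious worry, that larger diploid nuclei will be cut off, is answered by the depth of the stacks. Less obvious is the freedom to measure numerator and denominator with different labels. A ratio can cancel a label's bias only when both of its terms share that bias.

In this yeast, the pore count depends reproducibly on which nucleoporin is tagged. A haploid marker that reads low would exaggerate the diploid's advantage, and one that reads high would shrink it, so the model would inherit a false scaling with ploidy. Picking the closest match in brightness or subcomplex is no protection, because neither explains the differences, whose cause remains open.

The reference should therefore be a Nup40-GFP haploid, constructed if necessary. Establish its baseline over independent cultures, alongside any haploid previously used for counting. Include it in every diploid experiment, with detection settings held constant. Divide each diploid count by the haploid mean from that experiment, and do the same for density, since crowded pores are undercounted more. Supply the model with these ratios and their spread across replicates, identified as Nup40-GFP measurements.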